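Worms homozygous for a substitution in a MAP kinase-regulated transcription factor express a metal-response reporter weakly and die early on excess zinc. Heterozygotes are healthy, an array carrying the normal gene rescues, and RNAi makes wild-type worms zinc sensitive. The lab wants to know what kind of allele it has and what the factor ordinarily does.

Suppose survival requires induction, and signaling converts the factor from repressor to activator. Absent protein and permanently repressing protein then both shorten survival. If normal protein wins at promoters, both defects are also recessive and rescuable. These observations thus cannot establish loss of function.

The predictions diverge on removing the mutant product, which raises expression only if that product was interfering. So apply verified RNAi to mutant and wild type, with empty-vector controls, and look for reporter recovery. Then deduce the ordinary role from endogenous targets in nulls, with and without zinc.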